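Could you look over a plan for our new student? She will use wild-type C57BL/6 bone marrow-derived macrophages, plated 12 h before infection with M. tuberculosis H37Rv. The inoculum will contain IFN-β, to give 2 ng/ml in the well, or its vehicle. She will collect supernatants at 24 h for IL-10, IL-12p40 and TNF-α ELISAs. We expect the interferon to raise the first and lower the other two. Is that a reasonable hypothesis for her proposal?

Yes. I would change that hypothesis if the macrophages received IFN-β 8 to 12 h ahead of the bacteria, since IL-12p40 and, more weakly, TNF-α then rise despite the extra IL-10. Your cells only rest during those 12 h, and the interferon arrives with the inoculum. Given that way, it suppresses both cytokines, mainly through IL-10.

Have her infect treated and vehicle wells together, handle them alike, and compare them at 24 h. She should expect to lose roughly two-thirds of the IL-12p40. Keep the hypothesis and run the experiment as written.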